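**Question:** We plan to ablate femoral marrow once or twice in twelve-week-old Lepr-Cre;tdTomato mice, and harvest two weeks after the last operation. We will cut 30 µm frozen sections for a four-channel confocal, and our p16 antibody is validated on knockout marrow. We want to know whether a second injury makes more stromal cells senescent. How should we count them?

**Best answer:** Most people would query the p16 antibody, but your knockout validation covers that.

I would think harder about having a permanent label in cells that have weeks to become something else. A label that can last beyond its source, or move away from it, makes the source seem more widespread than it is. In plant roots, for example, some of a fluorescent reporter meant to stay in one cell can slip into neighbours, which then glow without having made it.

Your tdTomato stays on after a cell stops being stromal. Repeated injury pushes stroma to become adipocytes, whose thin rims and flat nuclei are easily mistaken for stromal cells. Counting red, p16-positive cells would therefore overstate stromal senescence.

After a second ablation, the marker in fact lies mainly in adipocytes, so score the two types separately. Co-stain p16 with perilipin and LepR antibody, using adjacent sections if you run out of channels, and check in z-stacks which cell owns each positive nucleus. Classify red cells as adipocytes, perilipin-negative LepR-positive stroma, or other. For each mouse and class, record total and positive cells per marrow area. Don't substitute qPCR on sorted cells, because sorting loses most mature adipocytes. Claim increased stromal senescence only if the positive fraction within stroma exceeds that of your once-injured mice.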